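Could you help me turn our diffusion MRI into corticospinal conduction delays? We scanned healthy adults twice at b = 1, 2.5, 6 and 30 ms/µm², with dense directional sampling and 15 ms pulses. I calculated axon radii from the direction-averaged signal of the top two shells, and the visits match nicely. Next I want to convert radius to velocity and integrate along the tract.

Your delays will inherit any radius bias, and matching visits cannot reveal a bias that repeats. First extract a second radius from the same shells. If only axons contribute, the two must agree.

Fit sixth-order spherical harmonics with a Rician likelihood. Divide the zeroth- and second-order coefficient norms by the unweighted signal to get the spherical mean (SM) and spherical variance (SV). Average within coherent, crossing-free segments to an SNR near 100.

For y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where shell 1 is b = 6. Here κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G, pulse duration δ and D₀ ≈ 2.5 µm²/ms. Get axonal parallel diffusivity D∥ from a standard-model fit at b ≤ 6.

Look for paired offsets, and compare between-estimator concordance with between-visit concordance. If a gap survives plausible diffusivities and exceeds simulated noise effects, report both as effective MR radii and hold off on delays. Switching to SV is no cure, since it cancels somas but retains thick glial processes, which can inflate both radii, usually SM more. Even agreement would not prove axonal specificity.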